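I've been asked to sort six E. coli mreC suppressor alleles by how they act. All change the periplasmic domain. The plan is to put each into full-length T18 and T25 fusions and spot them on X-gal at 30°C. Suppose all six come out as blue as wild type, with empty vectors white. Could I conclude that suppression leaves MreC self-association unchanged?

Background colour wouldn't trouble me, given white controls. But I'd be calling something intact from a downstream signal, and those can level off long before the underlying activity does. A mouse brain region can stain almost normally for a receptor's RNA although many neurons lack the receptor, probably because the stain is nonlinear and positive cells mask their neighbours.

My blue spots could be equally flattering. Membrane crowding or bridging by native partners may be responsible; either way, full-length MreC can stay positive with weakened self-interaction. I could wrongly discard the very mechanism I'm looking for.

So no, I need to remove the anchor. I'll fuse both tags to the N-terminus of residues 33–367, without a signal peptide, keeping the domain cytoplasmic. Each allele goes into both fusions. Once wild type gives a strong signal, I'll compare all six and immunoblot any negatives. A stable domain that loses signal counts as defective, however blue its full-length version.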